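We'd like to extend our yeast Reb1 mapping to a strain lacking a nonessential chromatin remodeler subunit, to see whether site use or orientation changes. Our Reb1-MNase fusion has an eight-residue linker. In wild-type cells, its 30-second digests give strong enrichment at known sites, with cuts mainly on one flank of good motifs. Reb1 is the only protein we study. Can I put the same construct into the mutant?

Yes, keep it. A short linker is a concern when it may fail to carry MNase from the tagged terminus to DNA, as with an untested protein or a cassette shared among several. Your fusion already cuts known sites promptly and on one side, so it reaches DNA and reports direction.

Confirm comparable expression in the mutant, then digest both strains in parallel for 30 seconds, each with its own free nuclear MNase control. Normalize, subtract the controls, and compare site signals and flank preference at strong, strand-aligned motifs.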